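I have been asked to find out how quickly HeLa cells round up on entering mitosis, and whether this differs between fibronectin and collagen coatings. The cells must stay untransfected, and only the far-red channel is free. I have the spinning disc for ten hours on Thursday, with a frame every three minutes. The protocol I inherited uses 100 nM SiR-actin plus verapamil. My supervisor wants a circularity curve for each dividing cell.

My readout is shape, so I need a stain that leaves shape alone. SiR-actin grips and stabilises filaments. In HeLa cells, even 100 nM can produce aggregates and blebs over six hours, and with verapamil the blebs can appear within one. Circularity is 4π × area / perimeter², so a 10% longer outline at the same area would cost me 17%. I could mistake that for poor rounding.

I will order SiR-XActin, a different compound that binds about a hundred times more weakly. I will add 1 µM to the medium, leave out verapamil and incubate for two hours at 37°C. It washes out quickly, so it stays in the dish throughout filming.

The artefact reports are mostly qualitative and come from the developers, so I want a twelve-hour pilot first. I will compare stained and solvent-only cells in transmitted light, and look for aggregates in fluorescence. Brief polar blebs at anaphase are fine, but blebbing throughout rounding is a warning. Dividing on schedule would not prove that their shapes are normal.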